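Put the channel activator Yoda1 on endothelial cells, and calcium rushes in. Include DAPT, supposedly there to block Notch signalling, and less calcium may enter, though nobody knows why. If some downstream gene now responds weakly, you can't lay the whole loss at Notch's door.

Microscopists have similar trouble counting reversed forks, places where DNA copying has backed up. If the nuclease inhibitor mirin raises the count, they infer that forks were being chewed away. But mirin also disturbs a rival pathway, possibly steering more forks into reversal. Both inferences need the drug to have done just one thing.

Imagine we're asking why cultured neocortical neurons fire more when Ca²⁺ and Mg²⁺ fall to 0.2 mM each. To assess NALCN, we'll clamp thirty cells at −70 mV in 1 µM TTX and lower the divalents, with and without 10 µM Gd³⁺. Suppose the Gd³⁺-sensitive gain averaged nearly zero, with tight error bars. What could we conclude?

Only that everything Gd³⁺ blocked added up to nearly zero. Where DAPT has calcium entry and mirin has its rival pathway, Gd³⁺ probably has a voltage-dependent outward current, itself recruited by low divalents. Those earlier side effects flatter the target. This one runs against NALCN's inward current and hides it, so we could wrongly cross NALCN off our list, however many cells we patched.

To see past it, repeat the subtraction at steps from −100 to −50 mV, leaving leak subtraction off. The outward current seems smallest near −100 mV, so look for a plateau in current over driving force there. Then, with reversal at 0 mV, take seven-tenths of that current for rest. You've now assumed that NALCN is ohmic, and in cell lines it can lose conductance as you hyperpolarize. So give the number as a rough estimate, and don't use it to cap NALCN's contribution.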